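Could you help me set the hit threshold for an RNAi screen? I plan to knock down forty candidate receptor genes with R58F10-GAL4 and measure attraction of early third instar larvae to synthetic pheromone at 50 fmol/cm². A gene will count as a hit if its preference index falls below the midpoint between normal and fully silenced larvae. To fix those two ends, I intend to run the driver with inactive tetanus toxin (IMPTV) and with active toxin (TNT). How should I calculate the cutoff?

Change the upper end of your scale before you calculate anything. Under your conditions, IMPTV larvae show an intermediate attraction, weaker than that of non-expressing larvae and stronger than that of TNT larvae. Anchoring on them would put the cutoff too low, and you would discard some knockdowns that really do remove more than half of the range. Here is the plan.

1. Cross UAS-TNT to the empty attP2 line. The offspring express neither toxin and supply your normal value. Match their background to the other groups.

2. Test them in the same sessions as driver-plus-IMPTV and driver-plus-TNT larvae, at the screening dose. Call the three means B, I and T, respectively.

3. Estimate B − T, B − I and I − T with confidence intervals. The first is the total deficit and the full range of your scale. The second is the loss that occurs without cleavage. With comparable backgrounds and expression levels, the third estimates what synaptic block adds, so keep the IMPTV group.

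4. Set the cutoff at (B + T)/2. Your original version, (I + T)/2, is lower by (B − I)/2. For a knockdown with mean K, report the fraction of the range lost as (B − K)/(B − T).

5. Run the driver alone and UAS-IMPTV alone beside the anchors. The IMPTV shortfall could reflect harm from the inactive protein, or an effect of the driver, insertion or background. This matters because every knockdown carries that driver. If either line is low alone, try backcrossing or replacing it and remeasure the anchors. A deficit restricted to larvae with both points to IMPTV expression.

6. Retest each hit against its own RNAi line without the driver.

Add the non-expressing cross now, and call hits against (B + T)/2.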